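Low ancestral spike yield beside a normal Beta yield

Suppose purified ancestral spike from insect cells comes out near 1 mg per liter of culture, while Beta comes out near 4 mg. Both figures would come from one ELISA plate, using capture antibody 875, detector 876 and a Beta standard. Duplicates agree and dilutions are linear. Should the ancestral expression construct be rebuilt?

Correct the calibration first. This pair underreports ancestral spike about fourfold against Beta, which is enough to account for the entire gap. It does so even though either antibody alone binds both variants well. Agreement between wells and linear dilution offer no protection, because a constant response factor preserves both.

Set up an ancestral standard from intact, purified insect-cell protein prepared like the samples. Avoid heat-damaged stock, which also reads low. Assign concentrations to both standards by an independent method such as A280. Run duplicate dilution series of the standards and samples on one plate, and read each sample against its own variant. Confirm recovery with another ancestral preparation of known concentration.

To rescue older results, calculate r as the ancestral standard's apparent concentration on the Beta curve divided by its known concentration. Provided r holds steady across dilutions and preparations, divide earlier ancestral-only readings by it.

If the recalibrated yield is adequate, keep the construct. If it remains too low, begin troubleshooting expression.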